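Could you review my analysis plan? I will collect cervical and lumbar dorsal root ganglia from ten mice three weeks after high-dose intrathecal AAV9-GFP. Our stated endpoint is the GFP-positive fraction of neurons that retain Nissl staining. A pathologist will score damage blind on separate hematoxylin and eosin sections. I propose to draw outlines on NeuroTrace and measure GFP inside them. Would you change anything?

Go ahead with your NeuroTrace outlines. After this treatment, some intensely GFP-positive mouse ganglion neurons lack Nissl staining, which can cause an underestimate when the target is all remaining neurons. Your endpoint excludes those cells by definition, so the outlines capture exactly the population you intend. Your pathologist already covers damage, including the satellite glial nodules that replace some neurons.

Draw the outlines with GFP hidden, apply a consistent GFP threshold, and divide positive outlines by all outlines for each mouse. Present that as the GFP-positive fraction of Nissl-stained neurons, next to the lesion scores.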